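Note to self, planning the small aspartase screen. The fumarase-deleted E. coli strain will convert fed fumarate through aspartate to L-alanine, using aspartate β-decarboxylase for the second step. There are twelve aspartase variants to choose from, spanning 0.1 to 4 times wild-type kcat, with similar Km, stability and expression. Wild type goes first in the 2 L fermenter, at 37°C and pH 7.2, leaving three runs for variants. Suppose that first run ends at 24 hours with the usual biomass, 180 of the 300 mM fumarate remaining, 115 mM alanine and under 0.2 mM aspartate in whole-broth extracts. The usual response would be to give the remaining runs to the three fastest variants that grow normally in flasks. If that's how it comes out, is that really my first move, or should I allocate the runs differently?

Choosing the fastest variants makes sense if aspartase controls much of the flux, so consider what else could produce that result. Diversion of carbon doesn't fit, since 115 of the 120 mM fumarate consumed appears as alanine. Usual biomass argues against a sick culture. A slow or inactivated decarboxylase should let aspartate accumulate, and you see almost none. Whole-broth extraction dilutes the intracellular pool, so that isn't conclusive, but nothing points to a backlog at the second step.

Aspartase is reversible and often degrades aspartate in E. coli, so could a faster one work against you? With abundant fumarate and an effectively irreversible decarboxylation downstream, net flow is toward alanine, and changing kcat cannot move the equilibrium. That does require ammonium, which I take you to be supplying in excess as a substrate. Similar Km, stability and expression also remove the usual reasons for a kcat ranking to fail inside cells.

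The ranking does describe enzyme with free access to substrate, whereas yours sits behind a membrane. Slow fumarate uptake would also leave fumarate outside and little aspartate anywhere. Your endpoint can't exclude that, but it gives no positive evidence for it, and E. coli has dicarboxylate carriers that have evidently moved a good deal of substrate here.

Would a slow variant be a better use of a run, then? At a tenth of wild-type activity, aspartase could become limiting even if it wasn't before, so a drop wouldn't tell you whether there is room to improve. The fastest variant tests that directly and is also your best production candidate. Spreading the runs over the range would describe the response curve at the expense of finding a better strain.

So yes, allocate the runs to the three fastest variants that grow normally. Run the fastest first, so that if alanine forms no faster than with wild type, you still have two runs to redirect. I am fairly confident that this is the right first move, though less sure of the gain, since another step may take over well before fourfold.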